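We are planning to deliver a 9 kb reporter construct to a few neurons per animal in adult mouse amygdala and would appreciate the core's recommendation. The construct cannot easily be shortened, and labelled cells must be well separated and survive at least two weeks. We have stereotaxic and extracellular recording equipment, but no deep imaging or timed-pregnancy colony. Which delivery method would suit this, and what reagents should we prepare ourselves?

We recommend blind juxtacellular electroporation of the plasmid. It works at depth with your equipment, accommodates 9 kb and lets you choose the spacing. You will need a pulse source delivering about 10 V through the pipette, so check whether your amplifier can.

Prepare the following:

- Make endotoxin-free, mostly supercoiled plasmid at 1 µg/µl or more, verified by sequencing.
- Make filtered pipette solution containing, in mM, 125 potassium gluconate, 10 NaCl, 20 HEPES, 3 Mg-ATP and 0.4 Na-GTP, at pH 7.3 and about 290 mOsm. Avoid substituting saline or ACSF, which can give normal contacts but no expression. Add DNA to 100 ng/µl and spin before filling.
- Include a small CAG-driven marker of another colour at 30 to 50 ng/µl to distinguish failed delivery from weak reporter expression.

Use 8 to 15 MΩ pipettes with long shanks. For basolateral amygdala, start 1.4 mm posterior, 3.2 lateral and 4.7 ventral to bregma, confirming with dye. Descend under positive pressure, then search at low pressure for an 8 to 10% resistance rise, a cortical value that may need adjusting. Release pressure and confirm clear spikes, evoking them in silent cells with 2 to 5 ms pulses of 10 to 200 nA. Then apply fifty 0.5 ms pulses at −10 V and 50 Hz. Try six to ten sites at least 300 µm apart, expecting a minority to express, and check two pilot mice at two weeks.

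If yield is inadequate, dilute HSV amplicon or helper-dependent adenovirus will carry the construct, although spacing is random and HSV persistence depends on the promoter. A single AAV is too small, and lentivirus is marginal.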